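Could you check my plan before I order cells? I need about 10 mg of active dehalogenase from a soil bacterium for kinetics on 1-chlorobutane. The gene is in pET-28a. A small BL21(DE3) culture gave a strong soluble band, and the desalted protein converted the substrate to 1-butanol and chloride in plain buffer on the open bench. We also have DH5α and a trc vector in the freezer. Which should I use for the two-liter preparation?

Butanol formation in aerated buffer without a reductant marks your enzyme as a hydrolytic dehalogenase, which needs no cofactor. Reductive dehalogenases are the ones that can disappoint in BL21(DE3), since they must acquire cobalamin and two iron-sulfur clusters. For those, I would start with trc in DH5α and a high-copy B12 uptake plasmid. Your protein has nothing to load and already works, so scale up in BL21(DE3). Keep the pilot's induction conditions, purify in air, and measure initial rates against an enzyme-free blank.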